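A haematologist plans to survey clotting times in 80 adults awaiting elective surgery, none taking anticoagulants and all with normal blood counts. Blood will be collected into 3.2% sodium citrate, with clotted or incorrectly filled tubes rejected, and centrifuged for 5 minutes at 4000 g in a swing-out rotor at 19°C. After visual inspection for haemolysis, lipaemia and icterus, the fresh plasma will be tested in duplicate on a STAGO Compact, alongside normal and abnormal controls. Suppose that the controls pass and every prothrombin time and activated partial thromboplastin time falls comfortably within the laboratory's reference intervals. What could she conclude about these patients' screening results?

My first thought is the spin, since five minutes is shorter than the conventional ten to fifteen. Could it leave too many platelets? Sedimentation depends roughly on force multiplied by time, and 4000 g for five minutes gives 20,000 g-minutes, close to the 22,500 from 1500 g for fifteen. With a swing-out rotor and normal blood counts, I expect few to remain. Even a substantial excess would barely affect fresh PT and APTT, because the reagents supply abundant phospholipid. Residual platelets matter mainly for frozen plasma, lupus anticoagulant testing and heparin monitoring, none of which applies here.

Could the higher force damage cells? A brief spin at this force and temperature is unlikely to cause appreciable haemolysis, the plasma is inspected, and the Compact's mechanical clot detection is insensitive to colour. Any shift should be a small fraction of the reference interval, too little to make a clearly prolonged time look comfortably normal.

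I would take the results at face value. She can conclude that all 80 patients have normal PT and APTT screens, with no evidence of a substantial deficiency in the pathways tested. Bleeding history still matters, since these tests can miss von Willebrand disease, platelet dysfunction, factor XIII deficiency and mild factor deficiencies.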